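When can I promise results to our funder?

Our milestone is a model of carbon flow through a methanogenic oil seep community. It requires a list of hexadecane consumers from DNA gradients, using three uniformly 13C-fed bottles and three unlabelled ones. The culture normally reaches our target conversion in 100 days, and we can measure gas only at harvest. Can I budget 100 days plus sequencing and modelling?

Budget up to 200 days before sequencing. Fully labelled hexadecane can be degraded many weeks late despite small ordinary isotope effects, so stopping everything at day 100 could leave real consumers out of your model. Harvest controls on days 90, 100 and 115, and spread labelled bottles across days 105, 140 and 170. Measure methane at each harvest, subtract background, and compare gradients from bottles at similar fractions of theoretical yield, whatever their ages. The delay is thinly documented and may not occur, so let those readings guide future schedules.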